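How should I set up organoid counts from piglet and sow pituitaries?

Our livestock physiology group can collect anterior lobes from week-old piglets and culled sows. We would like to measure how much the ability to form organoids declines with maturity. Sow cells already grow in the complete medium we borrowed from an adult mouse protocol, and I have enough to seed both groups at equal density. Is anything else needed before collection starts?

Organoid counts reflect how well a medium suits each age as well as what the cells can do. Newborn mouse pituitary cells form far fewer organoids in rich adult medium than in a reduced one, whereas adults barely differ. Your design could therefore hide a decline.

Grow every piglet and sow sample in both complete medium and base supplemented with RSPO1, EGF, SB202190 and cholera toxin alone. Favor the latter comparison if piglets gain and sows lose nothing. Transfer to pigs is unproven, so pilot this first, and test individual omissions if it fails.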